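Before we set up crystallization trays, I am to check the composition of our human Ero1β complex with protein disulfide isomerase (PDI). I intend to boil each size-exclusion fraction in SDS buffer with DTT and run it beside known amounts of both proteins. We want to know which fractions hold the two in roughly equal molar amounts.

Does PDI's resolving cysteine, Cys400, matter here? It would if I were estimating the disulfide-bonded fraction from a nonreducing lane, where it leaves most of the complex unlinked and I could claim only a minimum. But my samples get DTT, so every disulfide is broken on purpose. Each protein runs in its own band, whether or not it was bonded before, and the amounts are all I need. I will read the bands against their standards, convert to moles, and pool the fractions near 1:1.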